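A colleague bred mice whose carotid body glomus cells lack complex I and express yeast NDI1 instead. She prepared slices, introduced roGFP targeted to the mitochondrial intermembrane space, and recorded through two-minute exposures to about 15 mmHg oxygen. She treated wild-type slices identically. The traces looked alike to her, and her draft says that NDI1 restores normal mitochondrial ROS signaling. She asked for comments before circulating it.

The claim needs a matrix recording. Hypoxia normally raises intermembrane ROS while lowering matrix ROS. With NDI1, which faces the matrix, both rise, so her probe sits where the two genotypes look alike. Reduced ubiquinone probably accumulates and stalls NDI1, which leaks electrons into the matrix. The resulting peroxide could diffuse outward and imitate the native signal.

She should repeat the protocol with matrix-targeted roGFP, in cells free of any coexpressed GFP reporter. For each cell, she should subtract background, calculate the excitation ratio R = F400/F484, and take ΔR = R(hypoxia) − R(baseline) before reoxygenation. She should then confirm recovery and check the probe with 0.1 mM hydrogen peroxide.

The expected sign is negative in wild type and unrescued knockouts, and positive wherever NDI1 is expressed, even alongside intact complex I. Evidence for this reversal is limited, so her own pilot recordings should establish its size and variability. If it holds, the draft should describe rescue with altered ROS compartmentalization. It should not claim that ROS drives the rescue, because NADH signaling returns too.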